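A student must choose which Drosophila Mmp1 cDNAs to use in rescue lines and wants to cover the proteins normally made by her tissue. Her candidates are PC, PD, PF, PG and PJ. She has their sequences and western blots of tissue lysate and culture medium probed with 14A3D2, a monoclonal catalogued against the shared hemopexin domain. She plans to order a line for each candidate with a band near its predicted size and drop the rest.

Question 1. What must she establish before the blots can guide her order?

She must establish which proteins the antibody can see. First she should translate the cDNAs, reconcile older names with current ones and group identical products. PD, PF and PG are the same protein, so one coding sequence covers all three.

Next comes the decisive step, which is aligning each distinct protein with the entire immunogen and dividing that sequence according to which isoforms share it. The immunogen extends beyond the hemopexin domain. PF contains all of it and should react. PC and PJ contain only parts, so alignment makes them possible positives. The catalog description would wrongly suggest that both must react.

Question 2. How can she resolve the partial matches?

She should express tagged PF, PC and PJ separately, alongside empty vector. Tags must survive processing, so for GPI-anchored PC she can try just upstream of the anchor signal. She then probes one membrane with 14A3D2 and an anti-tag antibody from another species in separate fluorescence channels. Coincident bands indicate recognition, while tag alone indicates an expressed protein that was missed. A common-domain antibody provides confirmation.

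The antibody recognizes PF and PC but misses PJ. Its likely epitope therefore lies in the roughly 30 residues just past the domain that PF and PC share and PJ lacks. Folding or modification could mislead this inference, and confirmation requires deletion or peptide competition.

Question 3. Which lines should she order?

She needs at most three coding sequences and cannot drop PJ on these blots, because it would be invisible even if abundant. Before narrowing the order, she should reprobe with an antibody shown to detect all three. She should interpret each fraction separately, since secreted Mmp1 runs about 9 kDa below its cellular form and PC stays mostly in lysate. Unconcentrated medium may give weak signals.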